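An enrichment step can throw away part of the very thing it is meant to concentrate, if that part lacks the property being selected. Today's reading was on versican, a sugar-bearing protein, in aneurysmal aorta. Anion exchange holds it by its charged chains, so cleaved ends without chains elute early. Their signal is weaker in the "enriched" fraction than in the crude extract, although the tissue may hold plenty.

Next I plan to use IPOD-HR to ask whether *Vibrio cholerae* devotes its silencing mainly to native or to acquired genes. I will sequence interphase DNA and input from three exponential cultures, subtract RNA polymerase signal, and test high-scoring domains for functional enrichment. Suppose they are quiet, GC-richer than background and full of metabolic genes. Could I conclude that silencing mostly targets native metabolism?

I would again be describing a whole population from the members that one separation favours. My interphase corresponds to the retained column fraction, and any complexes that go elsewhere correspond to the cleaved ends. If those carry foreign DNA, I would understate its share of silencing.

In fact, that list is just what positive domains look like in this organism. AT-rich acquired regions overlapping H-NS binding often lie in sustained negative signal. Partitioning is the probable reason, though it is unproven. I could claim a class of quiet metabolic domains, but not that it predominates.

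My input library already reveals depletion, so I can look without collecting more fractions. I'll negate the scores, recalculate the cutoffs and call a second set, requiring low transcription and depletion before polymerase subtraction to exclude troughs made by the arithmetic. Then I'll compare each class with the remaining genome for AT content and mobile elements, using permutations that preserve domain lengths.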